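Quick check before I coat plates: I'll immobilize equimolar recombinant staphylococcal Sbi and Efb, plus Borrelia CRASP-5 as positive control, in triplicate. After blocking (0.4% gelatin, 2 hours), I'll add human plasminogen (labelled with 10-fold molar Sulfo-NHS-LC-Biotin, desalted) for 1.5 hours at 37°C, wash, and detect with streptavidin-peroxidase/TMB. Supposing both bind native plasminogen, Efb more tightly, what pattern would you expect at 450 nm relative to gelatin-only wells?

The colour will reflect how much plasminogen survives the washes, so with comparable coating, the tighter binder should retain more. Since you're detecting labelled protein, I do wonder whether the biotin could create binding of its own. A tenfold reagent excess typically leaves only a few biotins on a protein of about 90 kDa with dozens of lysines, so its charge and hydrophobicity barely change, and desalting removes the free label. For those few groups to hold it through washing, Sbi or Efb would need something like an avidin pocket, and neither is a biotin-binding protein. Any general stickiness should also show in the gelatin wells. Plasminogen usually engages bacterial proteins through its kringle domains binding lysines on the partner, and your coated proteins are unmodified. I don't see the label changing the result.

I'd expect gelatin-only wells to be low, CRASP-5 to be clearly positive, and both staphylococcal proteins to be well above gelatin. Where CRASP-5 ranks against them can't be predicted from what you've given, and the gap between Efb and Sbi will narrow if plasminogen approaches saturation. At a subsaturating concentration, the pattern at 450 nm should be Efb above Sbi, and Sbi clearly above gelatin.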